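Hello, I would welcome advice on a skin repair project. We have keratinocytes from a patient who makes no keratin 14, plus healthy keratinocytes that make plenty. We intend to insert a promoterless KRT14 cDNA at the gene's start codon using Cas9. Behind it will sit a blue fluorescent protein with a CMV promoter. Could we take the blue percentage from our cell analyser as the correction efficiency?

Stain for keratin 14 before counting blue cells as corrected. In patient T cells edited at SH2D1A, a promoterless cDNA followed by GFP with its own EFS promoter gives about half green cells without restoring the protein, SAP. Keratinocytes need not behave alike, but if yours do, blue would conceal failure.

Give patient cells the donor template with and without Cas9, alongside unedited and healthy controls. After about five days, measure colour and keratin 14 together by flow cytometry. Adopt the blue count only if the fractions match, both require Cas9, and keratin per cell reaches healthy levels.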